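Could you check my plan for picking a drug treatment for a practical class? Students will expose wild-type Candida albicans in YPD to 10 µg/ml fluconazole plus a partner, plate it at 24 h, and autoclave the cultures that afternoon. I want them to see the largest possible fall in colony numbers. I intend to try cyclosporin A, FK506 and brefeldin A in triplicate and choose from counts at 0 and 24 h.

Choose from the 24 h counts, just as you propose. Early counts mislead when they are used to predict lasting killing, because cultures given fluconazole with cyclosporin A or FK506 grow back over the following days. Your students' cultures go into the autoclave after one day, so the first day's killing is exactly what you need to compare. Plate washed cells on drug-free agar, subtract log₁₀(CFU/ml) at 24 h from log₁₀(CFU/ml) at the start, and give the class the partner with the largest average drop.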